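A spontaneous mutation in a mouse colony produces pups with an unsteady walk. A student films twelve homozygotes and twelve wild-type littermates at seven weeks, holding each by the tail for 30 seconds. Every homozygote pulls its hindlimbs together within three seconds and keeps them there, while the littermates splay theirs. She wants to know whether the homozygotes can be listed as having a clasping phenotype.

A clasp is recorded whenever the legs close before observation ends. It follows that a test lasting T seconds misses animals whose closing time exceeds T. Mildly neuropathic mice may take minutes, which is why a negative result calls for six continuous minutes of filming and hindlimb angle measurements.

Here T is 30 and every homozygote closes by three, so none was missed. Report the fraction clasping per genotype, state the duration, and list the phenotype as present. Longer suspension would add stress without improving detection.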